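Anyone who mixes four plasmids in one tube would expect a cell expressing one to express them all. Yet many cultured cells express only some, for unknown reasons. Counting by a single marker includes these incomplete cells, and understates what a fully equipped cell produces.

Likewise, a neuroanatomist may expect a tracer to label every mouse cortical neuron that projects to lower brain regions. Small injections miss the earliest-born ones. Assign all unlabelled cells to another class, and the two classes can appear to be born in the wrong order.

The mechanisms need not be related. The shared error is to assume full coverage without measuring it.

**Exercise**

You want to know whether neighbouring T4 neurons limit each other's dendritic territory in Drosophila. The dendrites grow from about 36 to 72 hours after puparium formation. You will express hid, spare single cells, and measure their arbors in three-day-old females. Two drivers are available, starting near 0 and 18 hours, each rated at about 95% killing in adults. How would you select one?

**Solution**

The ratings describe coverage at a different time from the one the question concerns. Members of a population that are still untouched can keep doing its job, making it seem less important than it is.

Here the adult rating is the single marker, vouching for more than it measures. Neighbours that linger through growth are the neurons the tracer missed. They probably still supply contact cues, so you would underestimate how strongly they confine a dendrite.

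How long they linger has to be learned by measurement. Hid-driven removal can take days, with about half the membrane signal left over 50 hours after onset, and drivers that match in adults can differ greatly in pupae.

Coexpress membrane GFP with hid, and image both lines and their controls at 36, 54 and 72 hours. In a fixed region, calculate R = mean GFP / mean neuropil counterstain. At each age, loss = 1 − mean R(ablated) / mean R(control). Select the driver with the greatest loss across that window, probably the earlier one, provided that the neuropil layers remain normal.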